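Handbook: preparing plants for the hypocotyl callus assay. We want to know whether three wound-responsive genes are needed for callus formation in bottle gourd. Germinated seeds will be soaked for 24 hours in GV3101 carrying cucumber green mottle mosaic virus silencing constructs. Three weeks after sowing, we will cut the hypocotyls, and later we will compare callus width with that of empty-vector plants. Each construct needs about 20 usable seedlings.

1. Prepare buffer containing 10 mM MgCl2, 10 mM MES and 100 µM acetosyringone. Use one batch throughout so that the groups are treated alike.
2. Bring every strain to OD600 0.4. Do not borrow the 0.8–1.0 used for injecting cotyledons. With a phytoene desaturase (PDS) marker, this soak bleaches around nine seedlings in ten at 0.4 and only around one in four at 1.0. A dense suspension would fill the assay with unsilenced plants, whose normal callus could hide a gene's role. Why it does worse is unresolved, though the extra bacteria may stress the seedlings or use up oxygen.
3. Set up PDS and empty-vector groups beside the three targets. The first shows whether the batch worked, and the second gives the baseline for callus growth.
4. Choose about 30 seeds per construct with radicles of 1–4 cm. The surplus allows for losses and plants that escape silencing.
5. Put them in 9 cm dishes with about 40 ml of suspension each, leaving the radicles partly exposed. Keep constructs in separate dishes to prevent mixing.
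6. Incubate in the dark at 20–23°C for 24 hours, then blot and sow. Do not alter the duration without comparing densities again, since the best value for other soak times has not been worked out.
7. At three weeks, count survivors and bleached PDS plants per seed treated. Poor bleaching calls for checking the inoculum before you cut anything.
8. Measure the target transcript in hypocotyl tissue removed at cutting, because bleaching reports only on PDS in leaves.

Is 0.4 certain to give silenced hypocotyls? No. It clearly beats 1.0 for bleaching, but some seedlings escape, and knockdown of your gene at the cut still needs confirming. Soak at 0.4, and interpret callus width once the transcript is shown to be reduced.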